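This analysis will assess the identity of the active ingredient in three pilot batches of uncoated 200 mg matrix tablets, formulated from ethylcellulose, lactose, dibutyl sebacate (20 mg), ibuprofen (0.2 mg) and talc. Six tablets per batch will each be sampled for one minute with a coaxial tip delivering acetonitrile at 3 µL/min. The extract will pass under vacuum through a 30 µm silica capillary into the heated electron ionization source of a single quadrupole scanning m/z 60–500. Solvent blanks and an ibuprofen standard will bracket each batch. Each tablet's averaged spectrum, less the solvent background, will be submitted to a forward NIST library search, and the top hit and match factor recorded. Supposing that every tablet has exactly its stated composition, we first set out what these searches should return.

The search result depends on everything that reaches the ion source, because the capillary transfers the extract without separating it. Talc is insoluble, lactose barely dissolves in acetonitrile, and any dissolved ethylcellulose is essentially involatile. Ibuprofen and dibutyl sebacate both dissolve readily, vaporise in a heated source and ionise efficiently, so their spectra will be superimposed.

The main risk is their proportion. Each tablet contains 100 times more plasticiser than drug by mass, or about 65 times more by moles. Electron ionization has no strong preference between them, so ibuprofen should supply roughly 1% of their combined ion current. Extraction would have to favour the drug about a hundredfold just to make the contributions equal, which is implausible against a liquid plasticiser so readily taken up by acetonitrile. Subtracting the solvent background does not help, since the sebacate comes from the tablet.

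A forward search asks which library entry best explains the whole submitted spectrum and penalises unexplained peaks. That spectrum will be dominated by sebacate fragments, notably m/z 241 and 185. Ibuprofen ions at m/z 206, 163 and 161 will be minor features that hardly affect the score. The ibuprofen standard should match correctly, but it contains no competing plasticiser and so does not validate the tablet search.

All eighteen tablets should therefore return dibutyl sebacate, or possibly a closely related sebacate ester, as the top hit, probably with a good match factor of roughly 800 or more. Ibuprofen should not appear as a credible hit, even though every tablet is correctly formulated. Establishing its identity calls for separation by LC or GC-MS, with retention and spectrum compared against the standard. Selected ion monitoring of m/z 206, 163 and 161 might serve as a direct screen, but only if a matched placebo and a spiked placebo show that those ions can be distinguished from the plasticiser background.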